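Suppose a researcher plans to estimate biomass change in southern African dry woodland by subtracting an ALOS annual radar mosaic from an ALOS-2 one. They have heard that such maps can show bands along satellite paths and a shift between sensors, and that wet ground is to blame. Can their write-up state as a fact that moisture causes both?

A hasty write-up would present a likely contributor as the whole cause. Stripes do occur, and successive sensors can differ by about 1 dB, roughly 25% in power, over stable trees. Soil and vegetation moisture likely contribute to the stripes, but in practice soil moisture and rainfall do not fully explain the sensor discrepancy. Provider adjustments may obscure the moisture signal, although sensor differences or poor moisture estimates could also be responsible. Season, weather and vegetation differ between images too.

Moisture correction alone can therefore leave false change. Cross-calibrate at stable sites, avoiding steep slopes and wetlands, and then average several years per period, giving less weight to years whose path segments show anomalous change. This screening is workable but has not been shown to beat moisture correction or plain averaging. Confirm that path edges fade, known clearings remain and held-out stable sites change less than with plain averaging. Keep any existing moisture correction that reduces stripes and false change there.

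Write that moisture likely contributes to striping and does not fully account for the difference between sensors.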